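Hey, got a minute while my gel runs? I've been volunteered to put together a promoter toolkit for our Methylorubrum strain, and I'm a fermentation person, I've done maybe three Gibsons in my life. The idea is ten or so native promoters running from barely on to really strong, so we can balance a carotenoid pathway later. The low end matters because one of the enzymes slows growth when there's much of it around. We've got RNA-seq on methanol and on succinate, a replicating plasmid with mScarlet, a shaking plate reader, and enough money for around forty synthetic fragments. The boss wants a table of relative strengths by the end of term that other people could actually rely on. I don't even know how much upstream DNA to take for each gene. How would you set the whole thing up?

I'd synthesise about 30 candidates, clone them identically in front of mScarlet and keep the ten most reproducible. Pick genes with similar expression on methanol and succinate, each first in its operon. Spread them across the RNA-seq range on a log scale, with extras at the low end, since transcript abundance only roughly predicts promoter strength. Include PmxaF as the familiar strong reference, and save the remaining fragments for controls and gaps.

Take about 300 bp upstream of each start codon, or up to 500 if the intergenic region is longer. Replace the native ribosome binding site with one common site, trimming to the transcription start where it's known. Order the fragments with identical 25 to 30 bp Gibson overlaps so one backbone prep does everything, and check early that the vendor accepts their GC content. Assemble in E. coli, sequence the plasmids, then electroporate or conjugate them in.

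Make sure the backbone has strong terminators on both sides of the cassette, because plasmid readthrough can swamp weak promoters. For controls, use cells without mScarlet, the promoterless plasmid and a similarly sized piece of inert DNA. Try these and PmxaF before building the rest.

Grow three independent transformants of each on three separate days, on both carbon sources, at 30 °C. Fill the edge wells with medium and use separate plates for each substrate, since methanol evaporates and travels. Keep the gain fixed, subtract medium blanks and take the slope of fluorescence against OD during exponential growth. Report it as a percentage of PmxaF on that substrate, with the standard deviation, growth rate and background.

Inserts can change the background, so a real weak promoter may read no higher than the promoterless plasmid. For promising candidates within a few-fold of it, order the same fragment with its −10 element inactivated by point mutation, and use that as its baseline. A reproducible drop shows activity. Get help locating the −10, ideally from mapped transcription starts, as it's hard to spot in Methylorubrum. Without that drop, list the candidate as unresolved, and try RT-qPCR or a luciferase reporter to rank it.

Finally, retest your weakest few with the troublesome enzyme, since the coding sequence affects expression. If even those slow growth, move that gene to a single chromosomal copy or a cumate-inducible promoter.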